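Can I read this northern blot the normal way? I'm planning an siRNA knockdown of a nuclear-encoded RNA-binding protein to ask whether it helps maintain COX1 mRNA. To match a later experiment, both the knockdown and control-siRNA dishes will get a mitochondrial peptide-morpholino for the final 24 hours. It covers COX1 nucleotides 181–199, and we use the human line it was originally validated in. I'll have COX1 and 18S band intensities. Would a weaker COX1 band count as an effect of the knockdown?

Yes, subject to the usual siRNA controls. The detail that settles it is where your oligo binds.

A conjugate covering nucleotides 1–19 stops COX1 translation in that line and also strips away much of the mRNA. With that reagent, both sets of dishes would already be depleted, and a further loss could be hard to interpret. The 181–199 conjugate leaves translation and transcript abundance intact in those same cells, so your control lane should contain a normal amount of COX1 message.

Load equal amounts of RNA, keep the exposure in the linear range, and subtract background. Divide each COX1 signal by its 18S signal, then divide the knockdown ratio by the control ratio. Repeat with independent cultures, verify that your protein is depleted, and confirm any effect with a second siRNA or a rescue.

Should your later experiment involve ribosome inhibitors, measure their effect on COX1 RNA yourself, as it isn't consistent from lab to lab. This blot needs no extra correction, so read a reproducibly weaker band as a consequence of the knockdown.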